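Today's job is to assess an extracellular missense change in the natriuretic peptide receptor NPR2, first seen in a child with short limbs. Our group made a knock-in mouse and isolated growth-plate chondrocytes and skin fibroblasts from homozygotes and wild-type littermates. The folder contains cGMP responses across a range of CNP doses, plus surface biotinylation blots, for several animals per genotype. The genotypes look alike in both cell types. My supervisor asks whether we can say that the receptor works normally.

These cGMP values come from receptor that each cell has made, folded and delivered to its membrane, so they describe the variant in that cell type. I would hesitate over a normal result from transfected production cells such as HEK293 EBNA, which can conceal a defect, possibly through unusually effective folding.

Here the receptor is expressed from its own locus in chondrocytes, the cells that drive bone growth, and fibroblasts agree. No production line was involved, so the straightforward reading holds.

I will normalise cGMP to total protein, subtract the unstimulated value and fit a dose-response curve for each animal. Then I will compare maximum response and log EC50 between genotypes within each cell type, using animals as the replicates. I will also compare surface-to-total receptor ratios. Confidence intervals matter here, because a noisy comparison would not establish similarity.

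If those intervals exclude a meaningful loss, I will tell my supervisor that the variant receptor signals and reaches the surface normally in these mouse cells. I see no need for another host.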